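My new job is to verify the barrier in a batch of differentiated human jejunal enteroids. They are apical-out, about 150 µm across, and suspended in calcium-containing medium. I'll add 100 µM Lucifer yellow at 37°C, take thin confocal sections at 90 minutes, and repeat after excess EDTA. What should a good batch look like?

Glare from the fluorescent bath is the obvious worry, but thin optical sections through objects this large will reject most of it.

More interesting is that I'm treating an amount as evidence of a rate, which fails when an unseen process adds or subtracts material. At repaired yeast DNA, the mark on new histones can stay flat despite their arrival, probably because it is promptly erased. In basal-out enteroids, the hidden process can be inward dye transport, probably by BCRP, making intact lumens bright. Labs disagree about that, so with basal-out cultures I'd check for loading and then test retention.

But trapping requires pumps that face an enclosed space. Mine are apical-out, so anything pumped returns to the bath. Ordinary exclusion scoring applies. I expect good enteroids to be dark at 90 minutes and to fill after EDTA, and I'll count those that fill beforehand as leaky.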